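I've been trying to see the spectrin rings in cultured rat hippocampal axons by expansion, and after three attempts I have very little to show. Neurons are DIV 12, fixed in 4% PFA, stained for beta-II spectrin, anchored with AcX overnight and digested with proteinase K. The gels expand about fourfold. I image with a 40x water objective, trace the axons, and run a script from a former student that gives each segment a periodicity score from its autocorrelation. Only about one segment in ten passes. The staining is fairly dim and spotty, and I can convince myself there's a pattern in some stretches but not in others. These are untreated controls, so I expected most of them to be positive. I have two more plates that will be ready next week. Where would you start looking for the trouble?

I would start with the labelling. Dim, spotty staining suggests too few surviving fluorophores, and gaps wreck an autocorrelation score. Rings should be present at DIV 12.

1. Label loss is likeliest. Compare a coverslip before gelation with the digested gel. If it starts patchy, try a validated antibody such as BD clone 42 at 1:100 to 1:200 overnight. If it deteriorates, shorten digestion and use Alexa 488 or CF568, avoiding Alexa 647 and Cy5, which polymerisation destroys.

2. The script may be wrong for expanded data. The 190 nm period should become about 760 nm, so check its units and search window. Test this today by measuring peak spacing by hand in your best stretches and feeding it a simulated pattern. Some structures expand by a different factor from the gel, so if clear stripes still fail, search more broadly and centre the window on the spacing you measure.

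3. Imaging may be blurring the rings. You want an NA of about 1.1, pixels near 100 to 150 nm, and an immobilised gel with the cells facing the objective.

Next week, fix both plates for 15 minutes in warm PFA. Give one the improved staining. On the other, use acrylamide and formaldehyde anchoring with SDS and heat denaturation, then stain afterwards, which is often brighter if the antibody tolerates it. Score straight, isolated, MAP2-negative stretches near the soma, where rings mature first. Keep one coverslip unexpanded for STED or STORM in case both fail.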